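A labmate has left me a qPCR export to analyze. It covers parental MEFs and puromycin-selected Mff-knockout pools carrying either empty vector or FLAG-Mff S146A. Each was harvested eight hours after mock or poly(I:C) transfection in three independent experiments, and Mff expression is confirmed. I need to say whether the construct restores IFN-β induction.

I'll compare the stimulated add-back directly with the stimulated vector pool within each experiment. Selection would worry me with wild-type Mff, which can become overphosphorylated at serine 146 and fail to support MAVS. This construct has alanine there, so that cannot happen and the ordinary analysis applies.

I'll subtract reference-gene Ct from IFN-β Ct, run a paired comparison on those ΔCt values, and report fold change as 2^(−ΔΔCt). Mock wells give the baseline and parental cells show the full response. Reproducibly greater induction than with vector counts as rescue.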